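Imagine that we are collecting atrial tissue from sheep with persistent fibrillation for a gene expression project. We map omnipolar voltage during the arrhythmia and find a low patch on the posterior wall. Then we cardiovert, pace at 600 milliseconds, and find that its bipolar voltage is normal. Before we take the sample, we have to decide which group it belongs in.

Call it healthy, and you may put abnormal muscle among your controls. You slowed the atrium down, and some muscle only falters when hurried. In patients, most patches like this reappear under rapid pacing. We cannot assume that proportion in sheep, so test it.

Map again at 250 milliseconds, changing nothing else and making sure every stimulus captures. If our patch turns low again, label it functional, meaning rate-dependent. If it stays normal, label it unconfirmed. Patches already low at 600 are fixed. Keep those three groups apart.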